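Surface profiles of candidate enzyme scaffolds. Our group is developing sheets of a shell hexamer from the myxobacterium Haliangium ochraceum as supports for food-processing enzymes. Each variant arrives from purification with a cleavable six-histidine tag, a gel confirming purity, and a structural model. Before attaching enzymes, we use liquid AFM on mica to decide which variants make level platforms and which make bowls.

Image each variant with its tag and linker intact, in mildly acidic buffer. Cleavage can abolish binding, and restoring it with magnesium and heavy loading can make a bowl pass as a level platform.

1. Locate the tag on the model. That face will probably point toward the mica, with the flexible tether leaving space for bending.
2. Use MES at pH 6.5 without divalent cations, so that protonated histidines provide the attachment.
3. Apply 50–100 ng. Leave bare mica between islands, because you need a height reference.
4. If binding fails, lower the pH to 6.0 or add slightly more protein. Both encourage attachment through the tag.
5. Follow assembly for up to an hour. Avoid glutaraldehyde, which can disrupt sheets, and analyze scans separately, because patches remodel.
6. Check that the layer stands somewhat taller than the model, which supports tethering. Report slope as arctan(rim rise / horizontal distance).
7. Retest curved variants with another linker or a short lysine tag. Support for this approach is narrow, and it may not transfer to every scaffold.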